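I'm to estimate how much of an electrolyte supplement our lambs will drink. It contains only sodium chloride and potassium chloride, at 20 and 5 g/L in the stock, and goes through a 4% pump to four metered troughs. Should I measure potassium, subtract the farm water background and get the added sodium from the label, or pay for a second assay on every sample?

The first option assumes that a mixture keeps its proportions through a stock tank and pipework. That can fail when one component leaves the water and the other carries on. Trimethoprim can arrive at about a twentieth of target alongside nearly all its sulfadimethoxine, probably by precipitating.

Such sorting needs an ingredient that can be left behind. Both my salts dissolve to well over 200 g/L even in cold water, so the stock is nowhere near saturation, and neither decomposes or binds appreciably to pipes. A pump error would shift both equally.

I'll take the single assay. Added potassium, expressed as potassium chloride and multiplied by four, gives added sodium chloride. Multiplying each concentration by the litres drunk per kilogram gives the doses.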